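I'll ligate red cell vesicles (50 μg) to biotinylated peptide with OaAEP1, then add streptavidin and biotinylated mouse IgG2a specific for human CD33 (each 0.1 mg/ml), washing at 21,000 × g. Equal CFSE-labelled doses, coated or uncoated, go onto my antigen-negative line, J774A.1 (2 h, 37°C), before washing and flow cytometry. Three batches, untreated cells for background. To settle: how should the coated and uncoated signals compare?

The absence of human CD33 removes the target for the antibody's antigen-binding arms, but its Fc region also matters. J774A.1 is a mouse macrophage line bearing Fcγ receptors, and mouse IgG2a is a strong ligand for them. Antibodies displayed on streptavidin effectively turn each vesicle into an opsonised particle. Random biotinylation may obscure some Fc regions, but nearly all would have to be inaccessible to prevent multivalent binding, which is unlikely. Two hours at 37°C allows ample binding and uptake.

Macrophages also take up uncoated red cell vesicles, partly by recognising phosphatidylserine. This could conceal the difference if the cells consumed nearly the whole dose or their uptake were already saturated. Over two hours, it is more likely to raise the baseline and reduce the fold increase than to erase the effect of an additional, efficient capture route.

Coated vesicles should therefore give a higher CFSE signal than uncoated vesicles, with both above untreated cells, although the size of the gap needs measuring. That increase would reflect Fc receptor capture and would not demonstrate CD33 cross-reactivity. Vesicles coated with biotinylated IgG2a isotype control should show a similar rise, while an F(ab′)2 or Fc-silent coating should largely remove it. Standard anti-CD16/32 blocking may be incomplete because it does not reliably block FcγRI. For a clean specificity test, use a CD33-negative line lacking Fc receptors, ideally alongside its CD33-transfected counterpart.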